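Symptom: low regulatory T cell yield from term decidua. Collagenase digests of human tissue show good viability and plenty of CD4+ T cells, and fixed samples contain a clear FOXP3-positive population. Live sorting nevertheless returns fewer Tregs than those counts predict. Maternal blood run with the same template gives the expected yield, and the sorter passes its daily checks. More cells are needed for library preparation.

Most people first digest more tissue. That raises the count, but if the template requires low CD127, it still rejects the decidual Tregs that express this receptor, and the library remains selective.

**Diagnosis.** Add CD26 to the panel, stain leftover digest, then fix and counterstain for FOXP3 and Helios. Look for double-positive cells above the CD127 cutoff. Score the existing gate and a CD25-high CD26-low gate as follows:

- Recovery is gated double-positives divided by all CD4+ double-positives.
- Purity is gated double-positives divided by all gated cells.

Repeat with several donors. The size of the loss is uncertain, and not every laboratory finds CD26 better.

**Remedy.** If both scores support it, switch decidual Tregs to CD25-high CD26-low and remove the CD127 restriction. Leave the blood template alone.

Inspect the conventional gate too. It should span CD25-low/intermediate cells, ending a little below the Tregs, without PD-1, TIGIT or CD127 filters. PD-1-high cells lacking FOXP3 probably belong there as effectors. Verify both collected fractions by FOXP3/Helios staining, expecting some contamination.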